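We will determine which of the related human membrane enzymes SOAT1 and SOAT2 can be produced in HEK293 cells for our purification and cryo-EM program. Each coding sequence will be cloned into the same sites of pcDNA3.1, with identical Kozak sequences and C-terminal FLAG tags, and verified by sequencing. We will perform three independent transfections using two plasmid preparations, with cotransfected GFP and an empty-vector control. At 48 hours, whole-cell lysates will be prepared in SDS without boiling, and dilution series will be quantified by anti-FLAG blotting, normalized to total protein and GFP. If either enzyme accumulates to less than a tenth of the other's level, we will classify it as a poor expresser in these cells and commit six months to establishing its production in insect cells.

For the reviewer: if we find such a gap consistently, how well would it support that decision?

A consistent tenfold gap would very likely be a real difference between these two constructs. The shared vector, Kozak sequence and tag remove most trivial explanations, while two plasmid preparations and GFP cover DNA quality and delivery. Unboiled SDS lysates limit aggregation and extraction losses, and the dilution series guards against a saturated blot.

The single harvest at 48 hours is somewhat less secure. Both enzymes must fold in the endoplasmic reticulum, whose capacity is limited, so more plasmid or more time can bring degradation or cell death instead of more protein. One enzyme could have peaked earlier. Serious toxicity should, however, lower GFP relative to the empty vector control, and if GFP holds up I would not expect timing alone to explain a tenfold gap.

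The larger question is whether poor expression from pcDNA3.1 means poor expression in HEK293 cells. Sharing a vector cancels its influence only if it affects both inserts equally. Yet the vector supplies the 5′ untranslated region, which becomes part of the same RNA as the coding sequence. That leader could pair with one insert and obstruct initiation while leaving the other alone. Such a handicap would recur with every plasmid preparation, and GFP, made from its own message, would look normal.

There is therefore a risk that the gap belongs to one pairing of gene and vector, and on its own it gives weak support to a six month change of host. I recommend moving both coding sequences, with the same tags and Kozak sequences, into a second mammalian vector with a different 5′ untranslated region, then comparing all four constructs side by side. That should take a few weeks. If the weaker enzyme catches up, both can stay in HEK293 cells. If it remains too scarce to purify from either vector, trying insect cells becomes reasonable.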